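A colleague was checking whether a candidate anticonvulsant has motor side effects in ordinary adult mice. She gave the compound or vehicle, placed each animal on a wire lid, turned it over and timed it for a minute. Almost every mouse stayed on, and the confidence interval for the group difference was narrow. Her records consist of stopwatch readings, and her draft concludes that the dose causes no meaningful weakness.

The conclusion goes beyond these readings. A drugged mouse can last the minute by staying motionless with its feet hooked through the wires and its tail curled round one. The narrow interval reflects times piled up at the limit and leaves room for considerable weakness.

For now, the draft should read: "Hang time did not differ. Compensation or the cutoff could have concealed weakness, so strength remains unresolved."

I would repeat the test on video, scoring movement time, hooking and tail use, and then take away the spare footholds. Suspend each mouse from a 3 mm metal rod running about 90 cm between posts, some 60 cm over padding. In three attempts of up to a minute, note when it falls and whether it swings its hind feet up and moves along. Reaching a post is a success. Compare groups attempt by attempt, censoring successes if there are many.

This advice rests on a single mutant line, so confirm that most vehicle mice master the rod. Falls could also reflect poor coordination, which matters with an anticonvulsant.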